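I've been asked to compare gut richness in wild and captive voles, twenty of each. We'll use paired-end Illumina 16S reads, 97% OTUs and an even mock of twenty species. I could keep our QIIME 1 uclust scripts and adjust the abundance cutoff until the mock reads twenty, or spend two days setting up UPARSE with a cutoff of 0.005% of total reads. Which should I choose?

The first route defines a real organism by what the best-behaved examples look like. Any such definition throws out valid cases that lack the chosen property, and nobody notices unless the rejects get tested. I'm reminded of root DNA extracts that fail absorbance purity limits but amplify when somebody actually tries the PCR.

Abundance would be my purity ratio. Every mock member starts at about 5%, so it can survive a severe filter, while many real vole bacteria will be far scarcer. I'd understate richness, and if wild animals carry more rare taxa, I'd shrink the very difference I'm looking for.

So I won't raise the cutoff to make the mock come right. Uclust can leave hundreds of spurious OTUs and UPARSE usually far fewer, which justifies the two days. I'll drop OTUs with one or two reads, apply 0.005% provisionally, and tabulate nearby cutoffs with group labels hidden, going lower if credible OTUs abundant in a few voles disappear. If the mock still has a large surplus, I'll look for mosaics of its reference sequences and for contaminating matches to the vole libraries.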